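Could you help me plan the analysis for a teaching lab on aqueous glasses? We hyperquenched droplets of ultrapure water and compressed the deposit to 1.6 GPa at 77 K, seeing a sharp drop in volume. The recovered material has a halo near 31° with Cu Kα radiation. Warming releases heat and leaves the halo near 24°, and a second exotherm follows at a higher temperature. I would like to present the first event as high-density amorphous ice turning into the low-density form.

That assignment is sound. A compression step, an exotherm and a halo shift can mislead when a glass contains enough solute to dominate its behavior. Such a glass may become mobile and relax at almost the temperature where water transforms, and one must then compare the glass transitions of its dense and expanded states. Your droplets were ultrapure water, so that cause is absent. The usual comparison with the known amorphous ices will do.

1. Correct the compression curve for the response of the apparatus, using a blank run. Report the onset pressure and the size of the volume step.

2. Calibrate the diffraction angle with a standard, and subtract the holder background. Fit both halos in the same way, preferably using patterns recorded at the same low temperature.

3. Inspect the patterns for sharp Bragg peaks. Frost picked up during transfer can add weak ones, whereas peaks that grow on heating suggest that the sample has begun to crystallize.

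4. Compare the halo positions with accepted values. About 31° fits high-density amorphous ice, and about 24° fits the low-density form.

5. Calibrate the calorimeter, draw a baseline under the first exotherm, and integrate it. Divide by the sample mass, and quote the onset temperature together with the heating rate.

6. Take a pattern after the second exotherm. Crystalline ice reflections will identify that event as crystallization and help the students keep the two events apart.

7. State that the dense glass undergoes the polyamorphic transition to low-density amorphous ice and then crystallizes on further warming.

Results on aqueous glasses are not uniform across laboratories, and onset temperatures depend on pressure history. Check your values against a similar preparation, and repeat one run before the class. You do not need a concentration series or a search for two glass transitions to support this conclusion.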